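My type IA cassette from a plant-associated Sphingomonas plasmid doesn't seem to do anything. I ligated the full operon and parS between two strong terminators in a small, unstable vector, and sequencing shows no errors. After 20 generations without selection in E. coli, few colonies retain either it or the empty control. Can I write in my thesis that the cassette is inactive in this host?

Calling it inactive now could mislabel a working partition system. ParB may be spreading out of your insert and silencing replication or selection genes, offsetting whatever partition gains. Your terminators offer no protection against that.

Reclone the full cassette with a single symmetric, high-affinity lac operator at each boundary, leaving the origin and all vector genes outside. Above all, add lacIq to that same plasmid. It takes plentiful LacI to keep the operators occupied and hold ParB back. Without it you may simply reproduce your negative, while with it an active cassette can remain in most cells after 20 generations. Use medium free of IPTG and lactose.

Prepare four plasmids: empty and cassette-bearing, each with and without lacIq. Passage three independent cultures of each without selection, and at 0, 20 and 40 generations calculate carriers over total colonies on nonselective agar. Compare copy numbers by qPCR.

If the cassette helps only alongside lacIq, write that it is active and that spreading may have masked it. Keep that explanation tentative, since the technique is sparsely tested and retention does not measure spreading.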